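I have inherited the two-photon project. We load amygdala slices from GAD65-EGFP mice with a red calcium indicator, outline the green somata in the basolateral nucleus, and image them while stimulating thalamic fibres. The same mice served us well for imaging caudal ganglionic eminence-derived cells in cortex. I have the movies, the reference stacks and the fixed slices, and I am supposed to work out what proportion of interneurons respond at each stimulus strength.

My outlines only tell me which cells are green. Despite this line's selectivity in cortex, roughly one green cell in three here may be a principal neuron, so my recruitment curve could mix two classes. That estimate is thinly supported, and I should check it. I will stain slices from several mice for CaMKII and interneuron markers, then divide CaMKII-positive green cells by all green cells scored. Next I will match each imaged soma to its staining. Only confirmed interneurons go into the curve, and I will report principal and unresolved cells separately.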